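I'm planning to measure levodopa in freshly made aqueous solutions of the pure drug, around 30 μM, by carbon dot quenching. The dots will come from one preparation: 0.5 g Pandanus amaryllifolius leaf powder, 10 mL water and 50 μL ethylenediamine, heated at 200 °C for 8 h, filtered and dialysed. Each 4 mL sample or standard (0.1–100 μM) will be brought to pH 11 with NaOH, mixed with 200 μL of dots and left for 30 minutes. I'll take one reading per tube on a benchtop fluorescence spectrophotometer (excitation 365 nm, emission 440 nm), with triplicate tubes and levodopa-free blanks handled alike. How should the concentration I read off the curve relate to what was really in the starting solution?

The calibration holds if samples and standards differ only in levodopa concentration. Here both contain pure drug in water and share the same dots, pH and incubation. Adding 200 μL of dots dilutes both equally, so that factor cancels.

Ultraviolet bleaching could mimic quenching, but it would need to remove several percent of the signal, and do so unequally between tubes. One reading exposes each tube for seconds, and carbon dots are generally quite photostable. Any small loss is shared by the blanks and standards, making this negligible.

At pH 11, levodopa oxidises in air to quinones and coloured products, which can quench the dots and absorb excitation or emission light. This is substantial, but a 30 μM standard undergoes the same chemistry as a 30 μM sample. It therefore becomes part of the calibrated response, provided the time from NaOH addition to reading is matched.

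The concentration read from the curve should closely match that in the starting solution, about 30 μM, within ordinary pipetting and calibration error. No correction for bleaching or oxidation is needed. The value should be interpolated from nearby standards if the full range is curved.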